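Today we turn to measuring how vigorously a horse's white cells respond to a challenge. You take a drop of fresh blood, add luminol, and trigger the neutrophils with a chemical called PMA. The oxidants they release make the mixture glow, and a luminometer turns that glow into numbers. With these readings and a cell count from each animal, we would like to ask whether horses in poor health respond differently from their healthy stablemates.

Your most consequential decision is when to stop watching. Read about other mammals and you will find peaks at ten to fifteen minutes, which makes thirty sound generous. But give horse whole blood about 0.9 micromolar PMA at 37.5 degrees, and the glow builds for fifty to sixty minutes. Picture two horses heading for the same height, one a little behind the other. Stop at thirty and you underestimate both, and you also declare the second one impaired.

So follow the reaction for at least ninety minutes. Begin within half an hour of sampling, include an unstimulated tube, shield everything from light, and measure every five minutes. Afterwards, correct for neutrophil number and compare the complete curves with a repeated-measures mixed model.

How firmly should you hold that late peak? The evidence is narrow, and it may not carry over to purified neutrophils or another stimulant. Test a few animals yourself, and keep going until you have seen the light fade. Do that again whenever you alter the species, the dose or the temperature.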